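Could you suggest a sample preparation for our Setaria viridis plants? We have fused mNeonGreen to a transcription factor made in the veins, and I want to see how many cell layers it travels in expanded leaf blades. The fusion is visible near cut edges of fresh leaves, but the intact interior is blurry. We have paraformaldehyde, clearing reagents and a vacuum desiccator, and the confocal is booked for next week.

Most people would try a short fixation and then ClearSee. That could give you transparent leaves in which the faintest recipient cells have gone dark, shortening the apparent range of movement.

Survival depends on the particular protein and how it is fixed. In rice blades, mTurquoise2, mKOκ and tdTomato need only 1.5 hours, and mClover3 needs scraping plus three hours. Your tag, mNeonGreen, is poorly retained even with scraping or overnight fixation, so I would work live.

1. Take about 4 cm of blade, keep it wet, and give the upper surface two or three strokes with a sharp razor.
2. Move it into phosphate-buffered saline and mount it with that side facing the objective.
3. Confirm that the cells are intact and image promptly, since wounding could alter movement. Use scraped wild type to judge autofluorescence.

If clearing proves essential, retag with mClover3, scrape, and fix for three hours in 4% formaldehyde with 0.1% Silwet L-77 under repeatedly cycled vacuum. The rice guidance is qualitative and may not transfer, so first compare live and cleared Setaria at identical settings and depth.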